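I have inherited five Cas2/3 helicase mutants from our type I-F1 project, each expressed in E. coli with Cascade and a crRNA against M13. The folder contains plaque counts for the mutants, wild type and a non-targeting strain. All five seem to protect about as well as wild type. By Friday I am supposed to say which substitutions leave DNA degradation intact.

I cannot call any of them active yet. Type I-F1 Cascade can suppress M13 without Cas2/3, so dead enzymes could give these same counts. The non-targeting strain hides this by losing binding too.

I will build a targeting strain lacking Cas2/3 and check its plaques. Then I will transform every strain with a multicopy protospacer-and-PAM plasmid and, separately, a non-target plasmid, in three independent experiments. My score is non-target divided by target colonies per microgram. Cascade alone partly blocks plasmids too, so only interference clearly above that strain's counts toward Cas2/3 activity.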